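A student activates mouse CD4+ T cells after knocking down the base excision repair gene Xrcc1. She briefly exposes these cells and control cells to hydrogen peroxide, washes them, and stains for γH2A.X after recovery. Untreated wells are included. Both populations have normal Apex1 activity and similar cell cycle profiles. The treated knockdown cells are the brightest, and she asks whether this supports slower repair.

Most people would first read the extra brightness as extra unrepaired breaks. We can test that reading by following the signal from its source.

A glycosylase removes a damaged base, Apex1 cuts the backbone, and proteins organized by XRCC1 fill and seal the gap. Kinases produce γH2A.X when breaks or stressed forks activate them. At steady state, roughly:

Open breaks = rate of cutting × average time to sealing.

Deleting Apex1 in proliferating T cells plausibly reduces the first term, and it also curbs cycling. Staining can then fall below the bright normal level while abasic sites accumulate, although findings differ among labs and need local confirmation.

Here, Apex1 activity is normal and cycling is comparable. XRCC1 depletion lengthens the second term, so more breaks remain open for forks to encounter. The ordinary reading follows.

She should subtract each population's untreated median intensity from its treated median and compare these increases across independent cultures. A consistently larger residual increase in the knockdown supports slower repair.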